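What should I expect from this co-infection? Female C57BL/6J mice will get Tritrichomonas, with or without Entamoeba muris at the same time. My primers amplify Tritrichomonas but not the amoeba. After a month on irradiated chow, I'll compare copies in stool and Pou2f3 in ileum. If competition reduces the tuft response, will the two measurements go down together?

Cross-amplification is the usual worry, but your primers take care of that. My concern is that you are counting leavers to estimate stayers. A habitat can lose occupants while exporting about as many as before, perhaps because those attached to its walls are poorly sampled by the flow.

With the cecum as habitat and stool as export, you may well get lower Pou2f3 and similar copies. You would then dismiss competition even if it had occurred.

Tritrichomonas can decline in the cecum during this co-infection while fecal values stay put, and tuft transcripts go with the cecal values. Save about 150 mg of cecal contents at dissection, run the same qPCR, and plot each mouse's Pou2f3 against it. Ileal contents give unreliable amplification, and cecal succinate may stay high regardless, so neither is a shortcut. Until you have cecal numbers, report lower expression despite similar shedding, and rank reduced burden ahead of immune suppression or altered metabolism as the explanation to test.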